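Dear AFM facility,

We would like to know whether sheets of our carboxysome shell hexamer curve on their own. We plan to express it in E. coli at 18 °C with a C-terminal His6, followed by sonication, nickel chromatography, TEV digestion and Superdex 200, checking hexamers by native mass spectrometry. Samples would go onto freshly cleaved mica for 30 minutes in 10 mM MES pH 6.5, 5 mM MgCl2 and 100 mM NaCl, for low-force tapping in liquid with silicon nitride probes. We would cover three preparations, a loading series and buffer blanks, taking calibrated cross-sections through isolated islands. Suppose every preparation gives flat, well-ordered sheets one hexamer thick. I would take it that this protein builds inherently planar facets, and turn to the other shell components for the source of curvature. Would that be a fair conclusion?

The protein passes through several selections before its shape is recorded. Large assemblies formed in E. coli could pellet after sonication or elute in the Superdex void, so purification favors free hexamers. This matters little if those hexamers can reassemble freely. The tag could disturb their contacts, but TEV digestion removes most of the added sequence, and native mass spectrometry should confirm both cleavage and oligomeric state. A short remnant remains at the C-terminus, although nothing stated suggests that it controls curvature.

The more consequential step is the 30 minutes on mica. Hexamers may adsorb individually and assemble in place, in which case the lattice inherits the plane of an atomically flat template. Alternatively, gently curved patches may form in solution and flatten on landing. Adhesion, aided by magnesium, acts on every hexamer, while flattening may require only a few degrees of hinging at each contact. Any tubes or closed particles that resist flattening would touch the surface over a small area and could remain in the liquid or be swept aside by the probe.

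Flat, ordered monolayers are therefore a plausible outcome whether the protein prefers planarity, prefers curvature or is simply flexible. Low-force tapping limits compression by the tip, but does nothing about attraction to the substrate. Isolated islands exclude crowding, and calibrated sections establish thickness, yet both describe material already bound. The three preparations and the loading series all share that constraint.

The conclusion thus carries a high risk of attributing the flatness of mica to the protein. It is nearly certain that these images alone cannot settle the question, although the protein may indeed prove planar. Before turning to other components, add one experiment: assemble the cleaved protein in the same buffer without mica, at a concentration sufficient for assembly, and examine the unfractionated mixture by cryo-electron tomography. Extended flat sheets suspended away from the support and the air-water interfaces would support inherent planarity, whereas caps, tubes or shells would indicate curvature without partners.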